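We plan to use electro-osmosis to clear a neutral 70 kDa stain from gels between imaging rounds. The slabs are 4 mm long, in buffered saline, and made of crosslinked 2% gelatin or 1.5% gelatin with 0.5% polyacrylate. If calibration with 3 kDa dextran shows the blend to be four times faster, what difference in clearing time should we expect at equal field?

Your calibrant is much smaller than the thing you're removing. A speed ratio transfers between molecules only when both materials reward or penalise size equally, and even dilute networks needn't do so.

Your stain could leave plain gelatin later than predicted, probably because of sieving, and leave the blend sooner. Leftover stain in the gelatin would then pass for signal in the next round.

The difference could be nearer twelvefold than fourfold, because this size increase can halve mobility in gelatin while raising it by half in the anionic blend. Treat that as provisional, as other labs have had mixed results.

Check with 3, 10 and 70 kDa dextrans in three channels of each gel. Subtract field-off movement, divide by each gel's own field, and estimate clearing time as slab length divided by the product of field and 70 kDa mobility.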